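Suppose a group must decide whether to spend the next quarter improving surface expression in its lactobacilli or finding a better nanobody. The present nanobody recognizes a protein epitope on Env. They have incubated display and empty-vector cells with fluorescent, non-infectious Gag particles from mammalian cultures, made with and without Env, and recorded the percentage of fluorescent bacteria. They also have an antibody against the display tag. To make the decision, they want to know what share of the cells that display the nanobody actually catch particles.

Every particle that budds from a mammalian cell carries that cell's glycoproteins, whether or not it carries Env. These probably bind lectins on lactobacilli, at sites that albumin does not block.

Write the display strain's signal with Env-bearing particles as approximately C + B, where C is nanobody capture and B is natural adhesion. Env-deleted particles give their own adhesion, D. Subtracting gives C + B − D, which equals C only if B equals D. But D can be several times B, so the subtraction understates capture and could condemn a good nanobody.

Two things follow. A competing sugar should suppress D while leaving C intact, and B should be measured with Env-bearing particles on empty-vector cells.

1. Make PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL).
2. Match the particle stocks by p24.
3. Combine each stock with each strain, using 3 × 10⁷ washed cells per tube, initially with and without sugar.
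4. Try 2.5–20 µL of concentrated particles in a constant volume, choosing the dose that best separates capture from both backgrounds.
5. Incubate for 4–5 hours at 4°C, which is workable but not optimized. Wash, fix in 4% formaldehyde, and record all four percentages.
6. Confirm that sugar leaves D low and similar on both strains, with little change in the display strain's Env-bearing signal. Expect D to fall roughly fivefold. The mechanism is inferred and strains may differ, so titrate the sugar or try another competitor if it does not.
7. With sugar present, calculate C as display minus empty-vector signal using Env-bearing particles. This control remains necessary because sugar can raise B slightly.
8. Stain the tag separately to obtain the displaying percentage, T, and calculate C/T.

This ratio approximates the share of displaying cells that capture at that dose. A high ratio with low T favors work on expression, whereas a low ratio points toward the binder or its accessibility.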